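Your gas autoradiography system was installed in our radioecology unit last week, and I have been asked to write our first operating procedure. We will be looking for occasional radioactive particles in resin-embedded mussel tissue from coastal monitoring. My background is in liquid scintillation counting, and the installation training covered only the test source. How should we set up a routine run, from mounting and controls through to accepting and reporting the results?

Build the procedure around a fixed overnight run with a blank and a check source, and confirm candidate particles by their count timing and by recounting. Unlike in scintillation counting, the background that matters is the count in a particle-sized area.

1. Prepare flat, fully cured, dry sections of consistent thickness, ideally below 100 µm. Clean and photograph them with orientation marks. Moisture, dust and, in thicker sections, surface air pockets cause discharges that can mimic particles.
2. Mount them flush in the holder beside blank resin and, ideally, uncontaminated mussel prepared identically, since tissue contains natural potassium-40 and polonium-210.
3. Use the manufacturer's gas flow, purge time and voltages, saving separate alpha and beta settings.
4. Count the test source for about ten minutes before and after each run. Start with a tolerance of 10% around the decay-corrected installation value, then set control limits after about 20 runs.
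5. Acquire for 16 to 24 hours, recording event timestamps, live time, settings and gas cylinder. Extend to a weekend if you need lower detection limits.
6. Apply a fixed spot size and count threshold, established from at least five blank runs. Set it so that whole blank images rarely yield a spot, because searching thousands of locations produces chance clusters.
7. Plot each candidate's counts against time. Long-lived particles are steady within counting noise, dust and electronic discharges tend to fade, and air pockets tend to rise for hours, then plateau. Rotate, remount and recount any section with candidates. Real particles move with the section, but so do air pockets, so require a steady rate too. Avoid repolishing, which can remove the particle.
8. Accept the run if both source checks and the blank pass and the gas flow and count rate were stable. Otherwise, clean, purge and repeat.
9. Report confirmed particles, area examined, section thickness, positions, net count rates with uncertainties, and the detection limit. List probable artifacts and spots too faint to judge separately. Quote becquerels only with a calibration matching the emitter and geometry. Finding none gives a 95% upper limit of about three detectable particles per area examined.

Sections sample very little tissue, so examine several levels per animal. For very rare gamma-emitting particles, screen the bulk tissue by gamma spectrometry before embedding.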